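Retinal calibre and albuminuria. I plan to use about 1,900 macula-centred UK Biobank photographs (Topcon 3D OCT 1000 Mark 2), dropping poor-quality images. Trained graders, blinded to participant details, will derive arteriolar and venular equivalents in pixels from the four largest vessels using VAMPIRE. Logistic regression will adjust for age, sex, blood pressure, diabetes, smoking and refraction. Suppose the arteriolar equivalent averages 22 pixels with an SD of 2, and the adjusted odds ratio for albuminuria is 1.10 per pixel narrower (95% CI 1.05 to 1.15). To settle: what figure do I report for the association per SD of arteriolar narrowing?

Logistic regression is linear in log odds, so with an SD of 2 pixels, the per-SD odds ratio is the per-pixel ratio squared. The question is whether anything besides calibre distorts those pixels.

Ocular magnification differs between participants and does not cancel merely because the camera is the same. Longer eyes tend to make vessels look narrower. However, adjusting for refraction removes much of this variation, and the remainder would have to track albuminuria substantially, independently of age, diabetes and blood pressure, to create the association. That is unlikely.

Graders may also obtain different widths from one photograph. Because they are blinded, their errors should be unrelated to albuminuria and would weaken the association. As a rough illustration, a reliability of 0.9 would shrink the per-SD log odds ratio by about 5%, or about 0.01 on this odds ratio. Disagreement would have to approach the spread between participants to matter much, which is unlikely with trained graders, semi-automated measurement and poor images excluded.

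Report an adjusted odds ratio for albuminuria of 1.21 (95% CI 1.10 to 1.32) per SD narrower arteriolar equivalent, stating that one SD is 2 pixels. The confidence limits are 1.05 and 1.15 squared.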